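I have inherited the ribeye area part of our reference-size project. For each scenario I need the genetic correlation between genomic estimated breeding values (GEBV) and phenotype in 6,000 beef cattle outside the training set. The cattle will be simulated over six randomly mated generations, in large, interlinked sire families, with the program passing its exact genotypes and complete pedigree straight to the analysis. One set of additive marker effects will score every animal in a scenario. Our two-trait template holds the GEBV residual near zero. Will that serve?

The template treats the GEBV as fully heritable. That is unsafe in real beef herds with imputed genotypes and recorded pedigrees, where the estimate can drop to around 0.4. The candidate explanations are mistakes in genotyping, imputation or parentage, and pedigree links too weak to partition the variance properly.

None of those can operate here. My genotypes are the ones the program generates, every parent is the true parent, and the families are large and connected over several generations. Each GEBV is therefore an exact additive sum of alleles transmitted through the very pedigree I am fitting. Its expected heritability is 1 by construction, and a GEBV residual has nothing to describe. A small training set will make the predictions less accurate, but poorly estimated marker effects still add up to a fully heritable score.

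I will use the template as it stands, with the GEBV residual variance fixed at a tiny positive value and the residual covariance at zero, and tabulate each scenario's genetic correlation with its standard error.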